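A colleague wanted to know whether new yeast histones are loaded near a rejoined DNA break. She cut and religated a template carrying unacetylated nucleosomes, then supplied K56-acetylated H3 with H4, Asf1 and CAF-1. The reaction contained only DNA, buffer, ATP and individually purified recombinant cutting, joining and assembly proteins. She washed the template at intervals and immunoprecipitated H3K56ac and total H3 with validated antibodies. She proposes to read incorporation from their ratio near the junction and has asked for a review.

This ratio can miss deposition in living yeast, where sirtuins seem to remove K56 acetylation soon after histones reach a repaired break. Her reaction, however, is built from purified components and includes no deacetylase. An incorporated histone will keep its acetyl group, so adding nicotinamide would serve no purpose. She should proceed as proposed, calculating (H3K56ac IP/input)/(H3 IP/input) and comparing it with the starting value and an uncut template. An increase supports loading of the supplied histones, and an unchanged ratio means that little was loaded, within the assay's sensitivity.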